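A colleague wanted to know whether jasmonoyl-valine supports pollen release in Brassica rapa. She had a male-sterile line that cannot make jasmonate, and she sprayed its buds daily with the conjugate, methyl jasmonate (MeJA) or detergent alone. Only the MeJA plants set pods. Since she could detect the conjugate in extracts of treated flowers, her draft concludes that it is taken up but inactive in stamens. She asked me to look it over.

The conclusion needs another control: jasmonoyl-isoleucine (JA-Ile), applied exactly as the candidate was. In jasmonate-deficient Arabidopsis, sprayed MeJA restores fertility reliably, free jasmonic acid does so poorly, and JA-Ile essentially fails, although it is the active hormone. Her reasoning would declare the hormone itself inactive.

Polar, nonvolatile conjugates probably struggle to reach anthers inside closed buds, so her MeJA group shows only that the line can be rescued. The extracts cannot fill the gap, because material on sepals and material in anthers are ground up together.

The Arabidopsis evidence is limited, and she should check Brassica directly. I recommend spraying at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 440 µM MeJA or 500 µM JA-Ile, housing the MeJA plants apart. She should record responding plants and pods per plant. If JA-Ile fails, she could try application inside buds, an unproven route, and retest her candidate once JA-Ile works reproducibly. For now, the draft should call its activity unresolved.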